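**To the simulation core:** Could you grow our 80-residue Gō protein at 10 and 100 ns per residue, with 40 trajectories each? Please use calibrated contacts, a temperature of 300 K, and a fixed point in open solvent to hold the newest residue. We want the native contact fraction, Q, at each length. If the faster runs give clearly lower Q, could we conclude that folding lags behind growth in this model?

**Reply:** Changing a delivery rate can change two things: the time available for settling, and the amount of material waiting to move away. The second matters where walls restrict movement. Inside a ribosome tunnel, rapid addition can push Q up, probably because the chain piles up before it can diffuse out. That would complicate reading a rate comparison purely in terms of folding time.

Your chain, though, grows from a point in open solvent. It has no passage to clear, and earlier residues can move aside in any direction, so that mechanism should not apply. Yes, lower Q at equal length, beyond the uncertainty across trajectories, would mean that structure is failing to keep pace with growth. We will run both intervals as requested.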